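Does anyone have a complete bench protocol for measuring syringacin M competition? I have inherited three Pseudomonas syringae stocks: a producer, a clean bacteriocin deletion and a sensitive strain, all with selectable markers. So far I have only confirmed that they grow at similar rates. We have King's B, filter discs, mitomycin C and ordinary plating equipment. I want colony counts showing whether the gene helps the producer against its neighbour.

The essential sequence is to grow the strains together, dry them together and let them regrow. Mitomycin C increases transcription but can leave the neighbour unaffected, probably because the bacteriocin remains trapped in the cells. Drying lets it out.

1. Wash overnight cultures and bring each to OD600 0.01. Combine the sensitive strain with an equal volume of producer in one tube and of mutant in another.
2. Overlay King's B plates with 0.5% agar containing 1 mM CaCl₂, which improves activity. Add 6 mm filter discs and pipette 5 µL of mixture onto each.
3. Give them 16 hours at 28°C, then harvest spare discs for counts.
4. Place the test discs in an empty, uncovered dish within a sealed container of saturated MgCl₂, at about 33% relative humidity. Leave them for 4 hours at room temperature. Maintain undried discs of both mixtures too.
5. Harvest more spares straight after drying.
6. Set the remaining discs on fresh calcium overlay plates. Do not rinse them, since that could remove the freed protein. Incubate at 28°C until 48 hours after spotting.
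7. Resuspend the cells, dilute and plate selectively for each strain.
8. For dried and undried sets separately, work out log10(sensitive CFU with mutant / sensitive CFU with producer). A value of 1 means tenfold suppression. Expect roughly zero without drying and a positive value with it. Simply comparing dried with undried counts would confuse bacteriocin killing with desiccation.

Producer counts should drop around 100-fold during drying, so adjust the duration if yours are far off. Confirm also that producer and mutant rebound alike. If suppression is missing, immunoblot cell-free washes from dried and undried discs using a tagged bacteriocin, since RNA cannot reveal release.

That check is worthwhile because the method rests on a single strain pair, with release demonstrated using plasmid-expressed protein. Drying may also concentrate the bacteriocin or increase its uptake.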